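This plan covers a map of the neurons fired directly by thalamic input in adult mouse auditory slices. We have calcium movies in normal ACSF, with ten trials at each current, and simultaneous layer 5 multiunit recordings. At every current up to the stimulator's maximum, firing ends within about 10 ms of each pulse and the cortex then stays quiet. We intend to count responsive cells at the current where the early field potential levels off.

Such counts mislead when stimulation ignites UP states, sustained network bursts that can begin at lower currents than direct spiking. Here, firing ends promptly even at maximum current, so there are no UP states to suppress, and high-divalent ACSF would needlessly raise spike threshold.

We will therefore use the normal ACSF movies at the planned current. We will average the ten trials and count cells whose ΔF/F exceeds three baseline standard deviations. As usual, we will patch a subset to confirm short, consistent latencies and use glutamate receptor blockers to identify antidromic cells.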